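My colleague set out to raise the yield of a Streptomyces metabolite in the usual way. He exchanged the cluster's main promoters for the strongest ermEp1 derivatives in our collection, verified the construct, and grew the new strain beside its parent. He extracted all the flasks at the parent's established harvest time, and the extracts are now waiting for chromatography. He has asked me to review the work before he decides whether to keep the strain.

A cluster under nominally constitutive promoters can begin producing later than the native cluster and continue for days longer. With ermEp1 derivatives, the start may slip by roughly half a day. His extracts therefore capture the parent at its best and the new strain at an unknown stage. He should keep the strain whatever they show.

The essential repair is a full time course. He should grow three cultures per strain and measure dry biomass and individual congeners twice daily, 12 h apart, for no less than 96 h. Extra sampling from 12 to 30 h will narrow the onset, which he should state as the window between the last absence and first detection of product. Each culture should run to its plateau, and that curve should set its harvest. Simply choosing a very late day risks missing a peak followed by a decline.

I would also question the choice of the strongest parts. Raising both operons sharply can favor an uncommon congener at the expense of total yield. He should randomize the promoters jointly, conserve their −10 and −35 boxes, and assay about a hundred clones at around 90 h in a product-tolerant host. Half or more may make nothing. The best producers should join the time course, along with single-promoter replacements that test whether both changes are needed.

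To interpret the curves, he needs reporter fusions for the old and new promoters in the same host and medium, sampled on the same schedule. He should deduct promoterless activity from each reading, divide by dry biomass, and confirm the pattern with cluster transcripts.

He should treat the delay as something to test, since it is not established across hosts, media or promoter families. If it occurs, it may even help, plausibly by letting cells grow before the product inhibits them.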